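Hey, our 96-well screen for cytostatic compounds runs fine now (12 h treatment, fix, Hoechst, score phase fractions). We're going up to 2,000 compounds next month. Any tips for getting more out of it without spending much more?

Add an EdU pulse. Hoechst alone can't distinguish replicating cells from cells stalled in S, and twelve hours is too short for many arrests to shift phase fractions much. A compound that slows every phase together may not shift them at all, so call hits on EdU intensity as well as the percentage labelled. Use 10 µM for the last 30 minutes, with homemade click mix (fluorescent azide, copper sulfate and fresh ascorbate) to keep it cheap.

After that, in order of value:

1. Get more from the existing stain. Cell counts help flag toxicity and, if you're imaging, nuclear size and texture reveal mitotic arrest and apoptosis for free.
2. Put controls on every plate. Eighty compounds plus sixteen controls makes 25 plates per pass. Include matched DMSO, nocodazole, aphidicolin and, for RB-proficient cells, palbociclib.
3. Rehearse with two plates on separate days. Aim for a Z-prime above 0.5, and normalise within each plate. Leaving freshly seeded plates at room temperature for 30 to 60 minutes reduces edge effects.
4. Screen once at one concentration, typically 10 µM, and spend the savings on dose responses for hits. Add a 48 to 72 hour count and a washout to separate reversible arrest from delayed killing. For hits with normal DNA profiles, pulse and wash out EdU before dosing, then check at four and eight hours whether labelled cells gain DNA more slowly than in DMSO.
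5. Inspect the raw data for hits, since fluorescent compounds and DNA binders can distort Hoechst intensity.

If you already have suitable liquid handling, 384-well plates cut the run to seven plates. Otherwise, keep the format that works.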